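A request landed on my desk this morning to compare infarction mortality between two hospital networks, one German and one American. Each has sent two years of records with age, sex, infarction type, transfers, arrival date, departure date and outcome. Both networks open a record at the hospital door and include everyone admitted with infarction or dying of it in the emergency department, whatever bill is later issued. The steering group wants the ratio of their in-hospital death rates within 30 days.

This pairing of countries makes me think first about who gets counted. With inpatient claims, American patients who die before admission can disappear into outpatient billing, while their German counterparts normally remain. The German rate then looks worse partly because it is more complete, and the populations need aligning.

These records, though, begin at the door and include emergency department deaths in both networks. Billing has no say in who appears, so the conventional comparison is the right one. Adding emergency deaths would count the same people twice. Excluding same-day stays would throw away a substantial share of deaths for no gain in comparability.

My plan is as follows.

1. I will apply the same diagnostic definition, age limits and calendar period to both files, and check for duplicates and missing outcomes.
2. I will use one transfer rule for both networks, because different handling of patients who move could shift the rates.
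3. I will count all eligible cases, N, and their deaths in hospital within 30 days of arrival, D. Mortality is D/N, with arrival-day deaths kept in.
4. I will calculate that rate within age and sex groups, multiply each by the group's share of the pooled population, and sum the products for each network. This stops an older patient population from counting against either one.
5. I will divide the German standardized rate by the American one and give a confidence interval.
6. I will repeat the calculation for ST-elevation infarction, since the networks may see different mixes of infarction types.

The steering group will get the usual ratio as its headline figure. I will explain that it cannot by itself rank quality of care. Longer stays leave more time for a death to occur in hospital, and severity, coding and deaths before reaching hospital may also differ.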